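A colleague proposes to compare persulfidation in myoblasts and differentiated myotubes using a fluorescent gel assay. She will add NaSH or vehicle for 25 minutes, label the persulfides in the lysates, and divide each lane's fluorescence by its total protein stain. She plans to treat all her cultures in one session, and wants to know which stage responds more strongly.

Persulfidation signals do not always rise when cells receive a sulfide salt. In HEK293 cells, almost no individual sites measurably increase after 30 minutes at 200 μM, although nearly all quantified sites do with polysulfide. Outcomes differ between labs for unexplained reasons, and total signal does climb in several other cell types after 1 to 24 hours. Her muscle cultures could go either way.

She should first run one gel with vehicle, NaSH and a Na₂S₄ positive control for each stage, comparing protein-corrected fluorescence with the matching vehicle.

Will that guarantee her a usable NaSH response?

No. It checks whether her assay detects induction and whether this exposure produces any. If only Na₂S₄ brightens the lanes, other NaSH doses and times are worth trying, but none is certain to work. If neither does, she should troubleshoot her reagents, labeling and normalization.

I recommend postponing the full session until NaSH beats vehicle in at least one stage and the positive control works in both.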